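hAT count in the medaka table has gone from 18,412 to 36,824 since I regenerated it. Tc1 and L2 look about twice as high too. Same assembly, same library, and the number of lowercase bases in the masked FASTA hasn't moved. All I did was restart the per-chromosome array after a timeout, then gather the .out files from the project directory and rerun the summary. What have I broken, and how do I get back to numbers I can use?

You're almost certainly counting every hit twice. 36,824 is exactly double 18,412, and the unchanged masking says the annotation itself is fine. List the files your gather step picked up and look for these, in order:

- The restart left a second set of .out files, and a recursive search collected both.
- An earlier merged or whole-genome .out was gathered along with the per-chromosome files. This is especially likely if the timed-out run never finished some chromosomes, since the doubling is exact.
- If the list is clean, the gather probably appended to the existing combined file with >>. Change that to >.

Rebuild from an explicit list of one completed .out per chromosome, checking the job logs so you don't keep anything from a killed task. Write the merged file fresh, outside the directory you search. There's no need to rerun RepeatMasker unless a chromosome lacks a complete output.

hAT should return to 18,412, with Tc1 and L2 halving too. If you can't untangle the files, deduplicate on chromosome, start, end, strand and repeat name, since the ID column can differ between runs. Regenerate any Mb totals as well, and have the summary stop if a chromosome appears in more than one input file.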